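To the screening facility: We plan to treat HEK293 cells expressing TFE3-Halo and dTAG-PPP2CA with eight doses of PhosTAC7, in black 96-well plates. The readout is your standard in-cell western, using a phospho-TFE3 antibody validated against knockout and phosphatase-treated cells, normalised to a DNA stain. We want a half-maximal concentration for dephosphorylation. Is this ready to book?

Reply: Antibody specificity is the usual concern without a gel, but your validation covers that. What holds me back is that one signal has to report the state of a protein whose quantity goes unmeasured. A compound that attaches to a protein may also lower its level, and either change dims the well.

Your DNA stain counts cells, so any loss of TFE3 per cell would be scored as phosphate removal. You could fit an excellent curve with no catalysis behind it. In U2OS cells, chloroalkane bridges including PhosTAC7 deplete the related TFEB-Halo dose-dependently without detectably dephosphorylating it. The reason is unsettled and some other substrates reportedly respond properly, so for TFE3 this is a suspicion.

Please validate the pairing by blot first. Run your doses in cells with matched levels of active PPP2CA, inactive H118Q or dTAG alone. Score total TFE3 against a loading control, and phospho-signal against total TFE3. Book the plates if the latter ratio falls only with compound and active enzyme. If the protein simply fades in all three lines, test bromoTAG and dTAG with the non-covalent bridge BDPIC, which lets the same phosphatase act on TFEB. Start at 100 nM for two hours.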